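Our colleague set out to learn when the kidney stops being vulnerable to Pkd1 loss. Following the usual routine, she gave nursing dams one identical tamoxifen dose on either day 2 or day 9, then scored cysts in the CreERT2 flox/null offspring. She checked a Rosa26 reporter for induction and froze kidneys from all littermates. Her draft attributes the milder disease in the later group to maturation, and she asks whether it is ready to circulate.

The conclusion needs evidence that both groups lost Pkd1 to a similar extent. With one maternal dose, measured kidney deletion can be tens of percent at day 2 yet only about 1% after the first week. Adjusting for pup weight would miss most of that gap, and Rosa26 may not track Pkd1. Fewer cysts could simply reflect fewer mutant cells. The exact late level is poorly established, so she should measure it as follows.

1. Use Cre-positive flox/+ littermates from both induction days, since a rearranged null allele can distort copy counts. Include several litters, because litter can dominate variation in disease.

2. Perform duplex droplet digital PCR on about 100 ng DNA per 25 µL, targeting sites inside and outside the floxed region. Calculate percent deletion as 200 × (1 − R/R0), with R the sample's inside/outside ratio and R0 the wild-type ratio.

3. Establish the detection limit with undeleted DNA. Ratio scatter of 0.02-0.03 translates to 4-6 percentage points. A result in that range is only an upper bound, and it assumes that excised DNA has disappeared.

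4. Verify both ages with a recombined-junction assay calibrated on standards of known deletion. Excised circles can remain in kidney for months and make the ratio understate deletion. Whether that bias differs by induction age is untested.

5. Design the day 9 measurement for 1% or less. At 1%, a 100 ng well holds about 170 deleted copies. Combine wells until at least 100 junction positives are counted, which gives roughly 10% counting error. Run day 2 and uninduced DNA alongside.

If deletion is comparable, her developmental interpretation gains support. If it differs, she should pilot lower day 2 doses to match the late group's deletion and compare cysts again. Raising the late dose may not help, since the response can saturate. Until then, the draft cannot separate maturity from the amount of gene loss.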